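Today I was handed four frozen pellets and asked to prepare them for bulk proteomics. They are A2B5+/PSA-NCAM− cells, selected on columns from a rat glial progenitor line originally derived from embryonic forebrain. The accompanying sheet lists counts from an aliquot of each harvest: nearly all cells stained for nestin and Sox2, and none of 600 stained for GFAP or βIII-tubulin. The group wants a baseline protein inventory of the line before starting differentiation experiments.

I first need to know whether the protein in these tubes belongs to progenitors. The two selection markers would not settle that for freshly dissociated dorsal telencephalon, where postmitotic neurons carry the same phenotype and make up most of the yield. With that material, I would request a new preparation, grown for a week in serum-free bFGF medium on fibronectin/laminin and split twice to shed the neurons.

Here, though, every harvest has a βIII-tubulin count of zero. With no positives, the approximate 95% upper bound is three divided by the number counted, and 3/600 is 0.5%. There is no meaningful neuronal population for me to remove, so I will use the pellets as supplied.

I will lyse all four together, measure protein, and reduce, alkylate and digest equal amounts. I will randomize injection order and include blanks and a pooled quality control sample. My report will give the passage number and staining counts, and it will make clear that the inventory describes a cultured line.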